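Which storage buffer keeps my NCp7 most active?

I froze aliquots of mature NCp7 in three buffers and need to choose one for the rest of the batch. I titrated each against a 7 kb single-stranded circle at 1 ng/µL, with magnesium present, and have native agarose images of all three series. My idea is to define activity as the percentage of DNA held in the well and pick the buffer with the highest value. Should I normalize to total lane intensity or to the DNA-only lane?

Rank the aliquots by how much protein they need to produce the fastest band ahead of free DNA. Under dilute conditions with magnesium, functional NCp7 packs each circle into a small particle that moves through agarose more easily. Well signal reflects aggregation, so neither normalization makes it a sound activity measure. You could even select damaged protein, since NCp7 that cannot bind zinc can aggregate DNA without speeding it up.

Match the final reaction buffers first, because differences in carried-over salt or chelator can alter aggregation. Aim for 100 mM NaCl, 1 mM magnesium and pH 7.4, with 30 minutes at 37 °C.

For each lane, divide the band's migration distance by that of the free circle, then plot this against protein concentration. Your DNA supplies about 3 µM nucleotides, so fully active protein should give peak mobility near 0.3–0.4 µM. Tally smeared material separately.

Prefer the buffer whose aliquot reproducibly reaches that peak with the least protein. Before committing the batch, verify compact particles by light scattering or atomic force microscopy.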